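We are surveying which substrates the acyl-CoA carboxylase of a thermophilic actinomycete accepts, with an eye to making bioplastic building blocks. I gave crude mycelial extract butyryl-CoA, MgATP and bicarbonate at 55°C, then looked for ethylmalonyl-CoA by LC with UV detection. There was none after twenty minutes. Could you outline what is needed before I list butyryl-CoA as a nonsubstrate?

Test for free ethylmalonate before crossing butyryl-CoA off. Under these conditions, newly made thioester may be hydrolyzed too rapidly to form a peak. Your detector follows the CoA portion and loses sight of the acid, even if no other enzyme metabolizes it.

Set up the same reaction with 40 mM NaH¹³CO₃, plus one tube without ATP and another without butyryl-CoA. Quench portions immediately and after 5 and 10 minutes. Remove the water under nitrogen, and never heat with acid, since malonates lose CO₂. Treat the residues with equal parts MTBSTFA and anhydrous acetonitrile for half an hour at 70°C.

By GC-MS, the calculated [M−57]⁺ ions are m/z 303 for ordinary ethylmalonate and 304 for the labeled form. An authentic standard supplies both the retention time and the natural 304/303 ratio, R. Calculate area(304) − R × area(303). If this climbs only in the complete mixture, your extract carboxylates butyryl-CoA.

I am extrapolating from limited experience with methylmalonate, so also incubate ethylmalonyl-CoA in the extract. If it persists, your LC result stands. If it vanishes without releasing ethylmalonate, pursue downstream products.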